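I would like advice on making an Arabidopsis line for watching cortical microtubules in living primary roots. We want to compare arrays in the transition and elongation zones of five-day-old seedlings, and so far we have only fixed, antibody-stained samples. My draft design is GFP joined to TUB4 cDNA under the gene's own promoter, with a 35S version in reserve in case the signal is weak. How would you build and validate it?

Your design needs one crucial edit, which is to replace threonine 166 of TUB4 with alanine. The wild-type fusion decorates shoot microtubules but remains cytosolic in roots, and this recurs from one transformant to the next. Drop the 35S backup, since it reduces seedling growth and survival. T166A strongly favours incorporation in roots. The kinase NEK6 can phosphorylate this residue in vitro, so escape from phosphorylation is the likely reason, although that is unproven in plants.

1. Take about 1.5 kb upstream of the TUB4 start codon as your promoter.
2. Place GFP at the N-terminus of the full-length cDNA. A standard fusion vector will do, without introns or a special linker.
3. Introduce T166A, treating tubulin's initiator methionine as residue 1, and verify it by sequencing. Other phosphosite edits won't serve. T166D acts like wild type, and S314D and T366D drive the fusion into the cytoplasm.
4. Raise about ten independent lines, ideally with your draft construct as a control. Select for distinct filaments and low background in both root zones, because a good cotyledon image does not predict root performance.
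5. Draw a line across each cell and calculate labelling density as filament crossings divided by line length.
6. Check that GFP intensity peaks coincide with an independent microtubule label. Your antibody staining will also show whether a diffuse cell lacks microtubules or has simply failed to incorporate the fusion.
7. Measure root elongation, skewing and cell-file twisting alongside untransformed plants. Some markers cause helical growth, and reports that this one grows normally are qualitative.

If you later want catastrophe or shrinkage rates, compare with an independent marker first, as normal dynamics have not been demonstrated. Any work on NEK6 or tubulin phosphorylation will also need a second reporter, because this one lacks a candidate regulatory site.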